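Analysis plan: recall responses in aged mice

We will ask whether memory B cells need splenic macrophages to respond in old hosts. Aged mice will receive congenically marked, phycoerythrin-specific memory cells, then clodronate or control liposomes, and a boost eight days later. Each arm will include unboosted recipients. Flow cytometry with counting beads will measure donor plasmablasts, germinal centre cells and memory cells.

A quick comparison of cells per spleen could report failed recall in every subset when the mice have simply lost B cells. Clodronate can leave the entire pool depleted beyond our eight-day interval. Because the evidence is limited and varies between laboratories, we will first plot total lymphocytes and B cells, including CD138-positive, CD19-low cells, and report these separately.

If the pool is smaller, the primary endpoint will be 100 × donor subset events ÷ total B cell events from that spleen. Host B cells will be the denominator if donors are abundant. If cellularity is unchanged, we will retain counts.

Unboosted mice will test this choice. Matching donor frequencies between arms will support the endpoint, whereas matching donor counts despite host loss will return us to counts. If both differ, we will divide responding counts by each arm's mean unboosted donor count.

We will analyse log values, blocking by experiment. We will call a defect selective only if the subset declines after normalization and also as a percentage of donor cells.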